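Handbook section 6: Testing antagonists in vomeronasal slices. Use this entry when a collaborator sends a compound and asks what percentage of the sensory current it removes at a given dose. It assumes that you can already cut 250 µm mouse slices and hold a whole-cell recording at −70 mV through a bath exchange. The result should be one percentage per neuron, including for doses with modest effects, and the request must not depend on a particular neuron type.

1. Stimulate with 10 nM 17β-estradiol 3,17-disulfate (E1050), because responders give roughly 500 pA and a 20% block is then 100 pA.
2. Do not substitute 1:100 urine. Although more cells respond, its 2–4 pA leaves partial block at noise level.
3. Screen apical neurons patiently, since steroid-sensitive cells lie there but are scarce.
4. Confirm large, steady responses in vehicle, because the expected size rests on few recordings.
5. Calculate 1 − I(drug)/I(control) within each neuron, since amplitudes vary between cells, and wash out to exclude rundown.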